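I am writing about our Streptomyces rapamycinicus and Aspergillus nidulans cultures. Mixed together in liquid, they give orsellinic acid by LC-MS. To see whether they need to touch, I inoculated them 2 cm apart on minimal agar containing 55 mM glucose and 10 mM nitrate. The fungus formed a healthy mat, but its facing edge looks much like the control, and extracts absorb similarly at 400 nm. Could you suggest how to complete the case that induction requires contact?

Repeat the test with no added carbon or nitrogen in the bulk agar, feeding each partner from its own plug. Your medium supports a mat on which induction is hard to see, whereas thin hyphae can colour clearly. More biomass probably means less inducer per cell, so an underdose could look like a need for contact. Density has not been separated from direct nutrient effects, however, so run your original plates alongside to check that the change helps.

1. Make the base agar with 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre.
2. Remove two opposing 15 mm discs. Vary their separation between plates, since the best distance is unknown.
3. Fill one hole with Aspergillus minimal agar containing 1% glucose, 10 mM nitrate and your strain's supplements.
4. Fill the other with M79 agar, which contains 10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl per litre, at pH 7.2.
5. Put 1 µL of spores on each plug, using 5 × 10⁶/mL for Aspergillus and 5 × 10⁸/mL for Streptomyces. Prepare fungus-only plates to test for starvation pigment, and resist enriching the base.
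6. After about seven days at 30°C, look for yellow on the facing side before the colonies meet. The far side should stay pale. If the colour is weak, reduce fungal density further.
7. Exclude unseen contact by enclosing the bacterium in dialysis tubing, or by substituting 10 µL of sterile-filtered, seven-day supernatant on a small plate. Both should give fainter colour.
8. Extract a grid of 1 cm squares spanning both colonies, each in 3 mL of acetonitrile, acetic acid and water (79:1:20). Check that absorbance at 400 nm tracks orsellinic and lecanoric acid by LC-MS.

A positive result would show that contact is unnecessary on plates, although it would leave the situation in soil open.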